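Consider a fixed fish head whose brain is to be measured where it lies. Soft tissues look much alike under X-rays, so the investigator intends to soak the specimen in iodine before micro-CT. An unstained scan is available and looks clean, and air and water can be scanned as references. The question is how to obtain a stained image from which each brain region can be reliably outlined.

Begin with a single ray. At one photon energy, transmission follows I = I₀ exp(−μL), so −ln(I/I₀) is proportional to the thickness L. Standard reconstruction assumes this proportionality.

A laboratory tube, however, emits many energies. A strong absorber removes the lowest preferentially, leaving a harder beam that is attenuated less. Rays crossing two such absorbers therefore register too little total attenuation, and the reconstruction darkens the space between them.

Lenses become just such absorbers in iodine, and part of the brain lies near or between them. Three consequences follow. An unstained scan gives no warning, because the iodine is not yet there. Calibration gives no cure, because it rescales all voxels alike while the error is local. The absorbers themselves must therefore go. Direct evidence in fish is slight and the bias unmeasured, so the orbits still need checking.

After the baseline scan and before staining, incise each limbus, the junction of cornea and sclera, keeping the tissue wet. Sever the suspensory ligament and accommodatory muscle, then withdraw the lens without traction. Retaining the eye cup protects the optic nerve and brain. If the eyes must remain whole, treat nearby values with caution.

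Next consider supply. Iodine diffuses through skin, nostrils, mouth and neck, so the braincase can remain sealed, but uptake depletes the bath. Hence use stirred aqueous 1% iodine and 2% potassium iodide (w/v) at room temperature, beginning with 50 mL renewed daily for four days for a 9 cm bony fish.

Diffusion also determines the endpoint. Scan identically at each renewal, convert with HU = 1000 × (g − g_water)/(g_water − g_air), where g is grey value, and register to baseline. Profile the olfactory bulbs, telencephalon, cerebellum and medulla, excluding ventricles. Partly stained tissue mixes bright and dim voxels, so its interquartile range climbs and then subsides. Stop once the slowest region is beyond that peak, with steep edges and strong contrast against the cavity.

Finally, because staining contracts tissue, report 100 × (initial width − final width)/initial width for each region.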